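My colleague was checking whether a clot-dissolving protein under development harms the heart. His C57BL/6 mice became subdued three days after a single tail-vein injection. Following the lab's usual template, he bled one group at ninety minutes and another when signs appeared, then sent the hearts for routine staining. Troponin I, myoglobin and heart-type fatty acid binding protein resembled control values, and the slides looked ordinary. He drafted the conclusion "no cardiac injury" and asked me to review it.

The conclusion goes beyond his two sampling times. Markers can be high while mice look healthy and normal once they are ill, even with continuing heart damage. Routine staining can miss that damage as well. He should repeat the bleeds at about 24 and 48 hours with matched vehicle controls, ideally adding 6–8 hours. He needs both days because labs disagree on whether troponin subsides after 36 hours or persists at 48. Given those mixed results, the pattern may not apply here, and he should check it with a time course.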